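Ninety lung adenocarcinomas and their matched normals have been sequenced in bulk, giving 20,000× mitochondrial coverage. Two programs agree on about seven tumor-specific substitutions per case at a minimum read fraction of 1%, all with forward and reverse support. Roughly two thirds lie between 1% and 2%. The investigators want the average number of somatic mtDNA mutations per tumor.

The telling detail is that most calls barely clear the cutoff. An observed fraction combines true heteroplasmy, site-specific error and sampling noise. At 1% and 20,000×, that noise is √(0.01 × 0.99/20,000), about 0.07 percentage points. Site-specific error does not shrink with depth. An error on both strands reaching 1.2% in tumor and 0.8% in normal can satisfy both programs.

We therefore need another distinguishing property, the substitution type. Real mutations are mainly C>T and T>C transitions, whereas these artifacts can favor T>G.

Let r be the T>G share among calls above 5%, taken as real. In a lower bin, suppose a fraction a are artifacts whose T>G share is q. The bin's share is p = (1 − a)r + aq, so a = (p − r)/(q − r). Since q cannot exceed 1, a T>G excess implies a ≥ (p − r)/(1 − r).

This rough floor assumes that real spectra do not vary with heteroplasmy. Evaluate it for 1–2%, 2–3% and 3–5%, also comparing strand bias and other transversions. Report the average above 5% unless all added bins resemble the high calls. Seven could be severalfold too many.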